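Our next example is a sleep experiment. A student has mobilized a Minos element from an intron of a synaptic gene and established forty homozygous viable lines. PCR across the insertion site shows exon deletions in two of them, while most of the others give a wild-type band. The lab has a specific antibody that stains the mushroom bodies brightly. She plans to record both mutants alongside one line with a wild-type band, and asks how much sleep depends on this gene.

Lines like these arise when transposase cuts the element out and the cell repairs the chromosome. Her PCR reports only the length between two primers. A line can lose the entire element, keep every exon, and still lack detectable protein, perhaps through a tiny intronic change kilobases away. If she picks that line as her control, she compares mutant with mutant and may conclude that sleep is unaffected. We know this from just one allele, so I can't give you the odds, but she can check.

Before recording anything, she should stain all forty lines beside wild-type and known null animals. In unsaturated images, let S be mushroom body intensity minus background. Residual signal is (S_line − S_null)/(S_control − S_null). Lines that repeatedly fall below the control range are candidates, whatever their bands. She tests them for complementation over a deficiency and for cDNA rescue, then sequences the whole locus, introns included, against the parental chromosome.

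Her control must have normal protein and normal behavior. Only then can she measure the gene's contribution to sleep.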